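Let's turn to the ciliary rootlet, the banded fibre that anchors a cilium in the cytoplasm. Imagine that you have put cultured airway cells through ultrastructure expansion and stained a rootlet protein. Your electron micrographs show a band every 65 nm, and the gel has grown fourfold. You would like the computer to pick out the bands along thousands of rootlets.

Treat 260 nm as a first guess, because structures sharing a cell can expand unequally. In Trypanosoma brucei, the gel, cell length and round axonemes indicate roughly 4.7-fold, yet corset microtubules lie some 300 nm apart, apparently sixfold. For rootlets, you must find out.

Fourier-transform about ten flat stretches, searching along the fibre from 0.8 to 2 times your guess. Check that the strongest frequency band, transformed back, restores the striations. Then centre your detection window on that measured period, wide enough to cover its variation.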